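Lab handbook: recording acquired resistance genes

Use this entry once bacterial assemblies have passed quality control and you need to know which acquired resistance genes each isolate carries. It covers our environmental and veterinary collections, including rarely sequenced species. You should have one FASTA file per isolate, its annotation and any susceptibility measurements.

1. **Always give `rgi main` the `--include_loose` flag.** CARD's bitscore cutoffs can reject complete, nearly identical genes, which then vanish from default reports. Avoid depending on `--include_nudge`, as it disregards length.
2. **Filter every category alike.** Most Loose hits are distant matches. For protein homolog models, begin with at least 80% identity and 80–120% of reference length, with most of the reference aligned.
3. **Look for a break in the ranked identities.** Our limits are unvalidated, so review borderline matches and narrow bitscore failures.
4. **Search each assembly with ResFinder, retaining imperfect hits.** Its different criteria can expose omissions. Record intact genes backed by both tools, and use direct alignment when they differ.
5. **Examine the context.** Adjacent mobility genes or unusual GC content suggest acquisition.
6. **Check against susceptibility data.** Unexplained resistance calls for reviewing annotations, accessory genes and, separately, point mutations. Keep candidates apart from accepted calls.
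7. **Enter negatives as "not detected", with versions and thresholds.** Cutoffs change, so retest a known carrier after updates.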